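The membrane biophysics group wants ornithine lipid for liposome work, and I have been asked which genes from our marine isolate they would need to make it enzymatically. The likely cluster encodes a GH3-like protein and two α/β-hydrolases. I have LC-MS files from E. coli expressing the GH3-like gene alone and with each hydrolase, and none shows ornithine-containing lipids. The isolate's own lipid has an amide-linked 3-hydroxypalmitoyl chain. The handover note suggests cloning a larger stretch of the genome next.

These files record what the proteins made from whatever living E. coli offered them. A GH3-like enzyme needs free fatty acid, which may be scarce there, and feeding tends to produce acyl-CoA instead. That explanation is unproven, but an active enzyme can certainly leave no trace in cells. Without its product, neither hydrolase would have anything to acylate. I may already hold every gene required, so I must establish the first step in lysate before cloning more.

I'll prepare separate extracts for each protein and the empty vector, at around 1.5 mg/mL. Palmitate and 3-hydroxypalmitate will go in different tubes. Although the biophysicists need the hydroxy chain, its signal can be so faint that using it alone could make me reject the right enzyme.

Per tube, I'll dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM acid, take it up in Tris and sonicate for 20 minutes. The finished 200 µL will include 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine, initially at an untested 1 mM. Following 30–60 minutes at 30°C, I'll quench with 500 µL methanol and 250 µL chloroform, complete a Bligh–Dyer extraction and combine replicate organic layers for LC-MS.

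Condensation removes 18.011 from the summed substrate masses, putting [M+H]⁺ at 371.327 with palmitate and 387.322 with the hydroxy acid. Vector extract should give neither, and leaving out ATP, magnesium or acid should cut the signal sharply. Other chain lengths and amino acids will then show the enzyme's range.

Only then can I choose its partner. I'll mix the GH3-like lysate with each hydrolase lysate, using the hydroxy acid. Host enzymes apparently add a little second chain, so I need mature lipid to become the main product, judged against a reaction without hydrolase. I'll recommend whichever pair does that, backed by a native deletion if feasible. Since these conditions trace to one enzyme, I would vary them before trusting a negative.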